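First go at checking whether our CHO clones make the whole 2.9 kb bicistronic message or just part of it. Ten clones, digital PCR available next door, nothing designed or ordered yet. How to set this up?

I would use a duplex linkage assay, which asks whether both ends of the message sit on the same molecule. Order a FAM probe assay near the 5′ end and a HEX assay near the 3′ end, upstream of the polyadenylation site. Aim for 70 to 120 bp amplicons that don't match hamster sequences.

Extract RNA gently and treat it with DNase, since integrated vector looks full length. Reverse transcribe about 500 ng with SuperScript IV or similar at 50°C for 30 minutes, using one specific primer just downstream of the HEX amplicon. This misses messages that end early, so run a separate oligo(dT) reaction too. Random primers would make intact messages look fragmented. One-step RT-ddPCR, which partitions the RNA before copying it, is another option.

Start with 900 nM primers and 250 nM probes, testing annealing from 55 to 62°C. Run tenfold dilutions of one clone and aim for about 10% positive partitions. Then run all ten in duplicate with no-RT and no-template controls. Include plasmid cut outside the cassette as a linked control and cut on both sides of one assay as an unlinked one.

Ask your neighbours for linkage corrected for chance overlap. Either workflow can make intact RNA look partial and results vary between labs, so first benchmark yours on a full-length, polyadenylated in vitro transcript checked by electrophoresis. Excess 5′-only signal with oligo(dT) suggests early polyadenylation, while excess 3′-only suggests degradation, incomplete RT or an internal promoter.

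Check your favourites by end-to-end RT-PCR and sequencing, because linkage misses internal splicing. A northern is better if you need the sizes of partial messages.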